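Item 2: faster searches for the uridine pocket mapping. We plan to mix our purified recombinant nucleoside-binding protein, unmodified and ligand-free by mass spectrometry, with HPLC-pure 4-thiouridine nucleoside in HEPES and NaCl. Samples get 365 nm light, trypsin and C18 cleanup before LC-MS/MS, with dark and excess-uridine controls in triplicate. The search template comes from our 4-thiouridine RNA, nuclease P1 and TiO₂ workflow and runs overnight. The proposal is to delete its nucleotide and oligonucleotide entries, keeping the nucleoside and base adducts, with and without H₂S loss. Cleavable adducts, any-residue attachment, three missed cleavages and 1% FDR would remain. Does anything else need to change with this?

The search matches spectra to peptides carrying a mass from your adduct list, and you want those matches to mark where 4-thiouridine sat in the pocket. Shortening the list is safe if it still contains the products that this sample can be expected to form, so the question is whether any deleted entry could be real.

In the RNA workflow, nuclease P1 leaves phosphate-bearing nucleotides and short oligonucleotides on peptides. Here the reagent is a pure nucleoside with no phosphate or chain. Copurifying RNA or nucleotide could have supplied those, but the protein is ligand-free and unmodified by mass spectrometry, and HEPES and NaCl offer no phosphate donor. The deleted species therefore have no plausible source.

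The remaining entries cover attachment of the nucleoside, loss of its ribose to leave the base, and the H₂S loss typical of this photochemistry. Keeping cleavable adducts allows for the sugar falling off during fragmentation. Any-residue attachment avoids prejudging the contact, and three missed cleavages allow for a crosslink obstructing trypsin. A smaller list does not call for a different FDR threshold, since targets and decoys are searched against the same choices.

One inheritance from the old workflow would have caused trouble: TiO₂ enrichment relies chiefly on phosphate, which these adducts lack. But you are borrowing only the search template, and your samples go through C18, which retains them by their peptide portion. Without enrichment the crosslinked peptides may be scarce, although a digest of one purified protein is simple enough to make direct analysis reasonable, and the deleted entries would do nothing for sensitivity.

Finally, an adduct alone shows only that a residue reacted, which free reagent could also achieve at the protein surface. Your design already supplies the connection to the pocket, because dark samples test dependence on light and excess uridine tests whether labelling occurs at a site that uridine competes for, both in triplicate.

Nothing else needs to change. Delete the nucleotide and oligonucleotide entries and run the faster search.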